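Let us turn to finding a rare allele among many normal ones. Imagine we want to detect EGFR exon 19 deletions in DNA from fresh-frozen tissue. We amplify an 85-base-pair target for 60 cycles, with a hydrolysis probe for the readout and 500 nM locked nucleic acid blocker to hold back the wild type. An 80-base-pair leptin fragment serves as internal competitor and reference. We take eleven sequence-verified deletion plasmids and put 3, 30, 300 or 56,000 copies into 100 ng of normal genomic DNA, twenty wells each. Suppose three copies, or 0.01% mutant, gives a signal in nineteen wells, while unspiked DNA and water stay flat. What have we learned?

The arithmetic comes first. About 30,000 haploid genomes are present in 100 ng of human DNA, so three copies is indeed 0.01%. With an average of three copies per well, Poisson sampling leaves about 5% of wells empty. Nineteen positives in twenty is therefore what an assay detecting nearly every mutant molecule should give.

The main question is whether a plasmid copy fairly represents a genomic copy. The wild-type background, blocker and leptin competition are already matched by spiking into genomic DNA. What remains different is template length, topology and damage. Fresh-frozen DNA is far longer than 85 bases and lacks fixation damage, so almost every target is intact. Once the first cycles have copied it, both sources yield the same amplicon. A modest initial handicap would delay the signal by a cycle or so, which matters little over 60 cycles. To change the detection limit materially, a large share of genomic molecules would have to fail altogether, which is unlikely. Supercoiled plasmid, if anything, starts less readily.

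Blocker escape could also imitate detection in such a long run, but the flat unspiked DNA argues directly against that, and the flat water argues against contamination.

The result supports detection of about 0.01% mutant in 100 ng, in roughly 95% of wells, for each deletion that performed this way. That sensitivity should carry over reasonably to good fresh-frozen DNA. The single miss is expected from sampling, and the limit is set essentially by whether a mutant molecule enters the well.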